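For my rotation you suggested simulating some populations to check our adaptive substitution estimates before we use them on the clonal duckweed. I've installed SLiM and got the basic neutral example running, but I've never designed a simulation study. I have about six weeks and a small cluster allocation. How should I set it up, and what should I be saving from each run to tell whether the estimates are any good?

Simulate populations where you know the true adaptive fraction, alpha, then run your unchanged pipeline on them to see how clonality affects it.

1. In week one, build a Wright–Fisher model with 1,000 diploids and about 1 Mb of coding sequence. Include neutral synonymous mutations, gamma-distributed deleterious ones (many of them weak) and rare beneficial ones. Rescale to match duckweed's population-scaled mutation, recombination and selection parameters.
2. In week two, time pilot runs. Burn in for 10N generations, longer for highly clonal populations, then accumulate divergence. Check that a neutral sexual control gives alpha near zero.
3. In weeks three and four, cross cloning rates of 0, 0.9, 0.99 and 0.999, using setCloningRate(), with zero, moderate and high beneficial input. Run 50 replicates each as array jobs, matching your real sample size.
4. Use week five for a bottleneck scenario and a check at doubled N, since rescaling can distort rare sex. Keep week six for analysis.

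Save the seed, parameters, script version, sampled VCF, full unfolded synonymous and nonsynonymous frequency spectra, site totals, and every substitution's type, selection coefficient and fixation time. True alpha is the beneficial share of nonsynonymous fixations after burn-in.

Plot estimated against true alpha, and report bias, root mean square error, interval coverage and false positives without adaptation. Compare estimates using derived frequencies of 15 to 75% with those using all unfixed variants from 15% up. Without recombination, sweeps drag weakly deleterious mutations to high frequency and fixation, so the narrower window tends to overestimate alpha, though it is preferable when competing beneficial mutations linger at high frequency. Your runs will show whether this holds with occasional sex. Save heterozygosity too, because clonal mutations can remain permanently heterozygous and masquerade as polymorphism.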